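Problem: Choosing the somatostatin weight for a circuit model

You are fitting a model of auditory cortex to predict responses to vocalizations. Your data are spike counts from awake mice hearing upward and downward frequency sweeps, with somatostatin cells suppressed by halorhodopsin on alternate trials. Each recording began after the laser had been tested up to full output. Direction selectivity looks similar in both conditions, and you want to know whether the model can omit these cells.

Omitting them now could build a calibration artifact into every prediction. Strong interneuron silencing can wipe out sound responses and leave cortex persistently bursty. Somatostatin cells appear to sharpen selectivity by restraining recurrent activity, so once that activity is disrupted, suppressing them may do little. Alternating trials cannot help, because both conditions inherit the disruption.

This lasting change is one lab's unquantified observation, the masking is inferred, and bright light gives mixed results elsewhere. Laser output alone does not establish silencing strength. Look for recordings that predate all illumination, and compare their firing rates, burstiness, and sound responses with later light-off data. If these shifted persistently, or no such baseline exists, mark the weight as unresolved and collect new data:

1. Record a baseline in unexposed mice.
2. Increase brief pulses from dim, stopping when spontaneous firing first clearly rises. A working range for 100 × (on − off)/off is 25–100%.
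3. Repeat the sweeps at that intensity.
4. Fit the model to sessions whose light-off activity survived both calibration and testing unchanged.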